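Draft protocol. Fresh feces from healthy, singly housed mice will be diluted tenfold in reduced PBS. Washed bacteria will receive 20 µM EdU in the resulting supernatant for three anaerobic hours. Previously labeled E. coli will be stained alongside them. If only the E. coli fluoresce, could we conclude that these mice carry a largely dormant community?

Comments. Failed staining would be the usual suspect, but fluorescent E. coli would clear the reagents. My concern is that the subjects change diet just before being assessed, so that deprivation could be mistaken for their own biology. Early-weaned mouse pups fed only recovery gel look stressed by separation, although malnutrition may be responsible.

The supernatant is this protocol's gel, and dormancy would be the unsupported diagnosis. Diluted supernatant alone gives essentially no labeling in three hours, probably because it cannot sustain replication. Please revise as follows.

1. Mix the supernatant 1:1 with reduced BHI containing hemin, which labels about as well as pure broth.
2. Dilute washed cells 1:10 into it, keeping the EdU dose and timing.
3. Include pure-broth and no-EdU controls. If only pure broth labels, suspect the medium.
4. Interpret positives as replication potential, which does not establish replication in the gut.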